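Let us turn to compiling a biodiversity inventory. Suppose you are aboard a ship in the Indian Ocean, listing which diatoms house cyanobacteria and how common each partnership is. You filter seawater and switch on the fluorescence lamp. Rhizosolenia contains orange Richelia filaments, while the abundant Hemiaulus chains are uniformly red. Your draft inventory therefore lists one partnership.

You may have missed a second. In North Pacific H. hauckii blooms, Richelia can fluoresce red and vanish on filters despite inhabiting almost every host. That evidence is regional, so test your own population. Count living cells on glass, crush them gently, and search the dispersed contents with optics that admit red fluorescence. Shape decides the matter: you want a trichome with a terminal heterocyst, in either colour. Average the heterocysts over all hosts scored, then multiply by hosts per litre from filters of known volume. You now have heterocysts per litre.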